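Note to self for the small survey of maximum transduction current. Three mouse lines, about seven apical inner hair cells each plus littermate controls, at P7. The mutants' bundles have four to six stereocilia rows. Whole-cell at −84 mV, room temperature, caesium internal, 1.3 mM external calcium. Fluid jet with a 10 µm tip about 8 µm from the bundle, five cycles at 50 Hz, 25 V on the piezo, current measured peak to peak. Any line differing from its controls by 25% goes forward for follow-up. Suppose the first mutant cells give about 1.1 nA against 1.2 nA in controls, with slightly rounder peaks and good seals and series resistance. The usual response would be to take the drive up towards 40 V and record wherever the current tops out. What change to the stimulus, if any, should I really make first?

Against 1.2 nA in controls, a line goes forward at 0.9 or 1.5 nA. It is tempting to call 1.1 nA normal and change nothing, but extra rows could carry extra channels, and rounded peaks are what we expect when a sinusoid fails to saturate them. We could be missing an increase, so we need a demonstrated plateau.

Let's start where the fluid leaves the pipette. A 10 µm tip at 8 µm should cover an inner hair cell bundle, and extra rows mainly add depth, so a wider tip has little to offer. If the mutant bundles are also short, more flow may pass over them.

Extra drive would make up for poor coupling only if the bundle moved as one piece. With four to six rows we cannot take that for granted. If some rows catch the flow while others lag, more force also means more strain between them, and a good seal tells us nothing about their connections.

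Whether the last channels open before the rows part is beyond anything we can calculate here. Experiments indicate that such bundles can come apart first and lose their current, so that the top of the response curve falls short of the true maximum. They also find that an excitatory offset can recruit more current at a sinusoid amplitude the bundle tolerates. This is established for few malformed bundles, so we should not forecast the gain in our three lines.

We keep the geometry and 25 V, and put a step towards the tallest row between two matching five-cycle bursts. About 6 V for 100 ms is a reasonable first trial, increased gradually while we watch that the rows stay together. Littermates get the same protocol. A second-to-first response ratio above one in mutants, with controls near one, would reveal current we had been missing. We then judge each line by its largest reproducible response.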